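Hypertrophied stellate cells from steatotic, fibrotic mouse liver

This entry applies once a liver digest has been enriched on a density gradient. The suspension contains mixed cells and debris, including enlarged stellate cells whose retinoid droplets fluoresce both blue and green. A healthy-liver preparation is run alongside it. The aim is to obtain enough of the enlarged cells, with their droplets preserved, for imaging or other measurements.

1. Install the 100 µm nozzle and set about 25 psi, which suits large cells.
2. Gate out debris on logarithmic forward and side scatter, then reject doublets. When cells are hard to distinguish from debris, use an aliquot stained with SYTO16 to find them.
3. Display logarithmic green fluorescence (488 nm excitation, about 513/26 emission) against **linear** side scatter. Logarithmic scatter crowds the bands together. Use the 561 nm laser for scatter where available, so that droplet fluorescence excited at 488 nm cannot contribute.
4. Set the green floor above healthy-liver cells and the dim population, since dim cells have no visibly fluorescent droplets.
5. Test-sort medium-scatter and high-scatter portions of the bright cloud. View 100–200 cells from each by phase contrast and green fluorescence, tallying intact, opaque and non-fluorescent cells. Microscopy is essential because opaque cells also pass a fluorescence purity check. Record f, the share of all counted cells whose fluorescence is restricted to distinct droplets.
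6. **Set a side-scatter ceiling where opaque cells begin to dominate, and collect the medium band.** This step matters most. Although droplets scatter light, the highest-scatter events mostly yield opaque cells that glow throughout and lack discrete droplets. Try reducing the ceiling if too many persist.
7. Sort no fewer than N/(f × r) events for N intact cells, with r as measured recovery. Only about half of the medium band is typically intact, so allow two to three times N before handling losses.
8. Examine the product and use it the same day, as opaque cells become more common in culture. Select intact cells by eye for single-cell work. Bulk samples will contain some opaque cells.

Confirm the boundary on your own material, because it rests on limited evidence and preparations differ greatly. Never copy channel values between instruments. The ceiling is untested for other lipid-rich cells, and quiescent stellate cells are sorted on blue fluorescence under 405 nm excitation instead.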